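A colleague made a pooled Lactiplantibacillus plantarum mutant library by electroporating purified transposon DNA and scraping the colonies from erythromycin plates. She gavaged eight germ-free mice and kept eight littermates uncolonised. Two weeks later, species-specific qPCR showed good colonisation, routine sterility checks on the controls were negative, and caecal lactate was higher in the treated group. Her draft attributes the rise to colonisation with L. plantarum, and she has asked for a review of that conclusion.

The conclusion is reasonable. Attribution becomes doubtful when a library is made by conjugation, because the live E. coli donor can survive selection, colonise germ-free mice and change their metabolites without registering in the recipient's qPCR. Such a library calls for donor testing of both the inoculum and the animals.

Her transposon went in as purified DNA by electroporation, so there was never a donor to carry over. She should go ahead with her comparison of the two groups and report the higher lactate as an effect of colonisation with the L. plantarum library.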